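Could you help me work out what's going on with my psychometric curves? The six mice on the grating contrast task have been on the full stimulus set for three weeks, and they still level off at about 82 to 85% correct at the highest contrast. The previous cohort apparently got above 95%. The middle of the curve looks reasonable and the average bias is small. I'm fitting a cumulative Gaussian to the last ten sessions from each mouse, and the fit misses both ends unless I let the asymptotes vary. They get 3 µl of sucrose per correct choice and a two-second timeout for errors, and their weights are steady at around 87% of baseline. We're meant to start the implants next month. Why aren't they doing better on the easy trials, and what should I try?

My best bet is that guessing is too cheap. With only a two-second timeout, a mouse can earn plenty by answering quickly and sometimes ignoring the grating. Your fit is detecting real lapses, so keep both asymptotes free.

Before changing anything, plot highest-contrast accuracy against response time and position in the session. Errors concentrated in very fast responses suggest impulsivity, so require about 200 to 300 ms of viewing before a choice counts. A late decline suggests satiety or fatigue, so stop sessions when performance drops. Runs of same-side errors suggest disengaged spells, which can cancel out in the average bias, and repeating easy trials after errors helps (exclude those repeats from fits).

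If errors are scattered evenly, lengthen the timeout to 4 to 6 seconds and return to mostly high contrasts until they exceed 90% for three sessions, then reintroduce the harder ones. Try this in three mice for a week. I wouldn't restrict them further at 87% of baseline.

If nothing shifts, check the actual reward volumes and screen contrast, and get the previous cohort's settings and raw data, since their 95% may reflect longer training or excluded trials.

I'd implant mice as they reach about 90% on easy trials. A stable 85% may do for recordings, but makes impairments from silencing harder to interpret.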